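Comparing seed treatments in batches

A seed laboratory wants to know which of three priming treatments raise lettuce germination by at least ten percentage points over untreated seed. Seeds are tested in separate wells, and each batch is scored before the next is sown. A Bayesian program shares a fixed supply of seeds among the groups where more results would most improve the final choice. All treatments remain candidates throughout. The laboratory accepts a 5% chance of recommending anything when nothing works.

A germination rate estimated from a few seeds can be far from the truth, and it stays wrong unless more seeds are sown. A rule that minimises expected loss may stop sowing a group precisely because its early results look excellent. That group can then win on luck. This is the probable, though unproven, reason that dropping groups can raise familywise error even when the seed total and final criterion stay the same.

The protection is a larger opening stage in which every group is sown. First verify by simulation that sowing everything at once gives adequate power and an error rate below 5%. Next simulate dropping, with the total fixed and all groups germinating at the untreated rate. Lengthen the opening stage batch by batch until no more than 5% of runs recommend any treatment, and recheck power.

Early stopping is considered only afterwards. Stop when another batch's expected improvement in the probability of a correct choice is at most a threshold, using the largest threshold that preserves both targets. Verify the finished design with independent simulations.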